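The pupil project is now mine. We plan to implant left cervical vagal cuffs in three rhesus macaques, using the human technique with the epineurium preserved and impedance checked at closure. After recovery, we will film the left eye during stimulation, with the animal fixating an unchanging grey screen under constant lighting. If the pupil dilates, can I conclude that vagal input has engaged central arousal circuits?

A light reflex would be everyone's first worry, but neither the screen nor the lighting will change.

What bothers me is that I would infer a long, indirect route without knowing exactly what the electrode surrounds. If an adjacent pathway gets included and has its own route to the readout, it can produce the hoped-for result unaided. Techniques imported from another species invite this, because the neighbours may lie in different places.

In rhesus, the cervical sympathetic trunk usually hugs the vagus and sometimes shares its covering. Preserving that covering could put both in our cuff, and impedance wouldn't tell us. Since the trunk supplies the pupil's dilator on the same side, I could mistake a peripheral effect for central arousal. Capture can also reverse the cardiac response, which offers a warning sign, though the evidence for it is slight.

So the operation has to change. We will free about 3 cm, follow the trunk throughout under magnification and move it outside every coil. Where it merges, we will carefully open the shared epineurium and separate the nerves without damaging fascicles.

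Before closure, with spontaneous breathing on propofol, I'll run 30-second trains at 30 Hz and 100 µs per phase, starting at 0.2 mA. I want a repeatable respiratory fall above 20%, typically near 1 mA, with little cardiac change. Even that won't prove purely vagal stimulation, but tachycardia will mean searching for sympathetic tissue, reseating and testing again.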